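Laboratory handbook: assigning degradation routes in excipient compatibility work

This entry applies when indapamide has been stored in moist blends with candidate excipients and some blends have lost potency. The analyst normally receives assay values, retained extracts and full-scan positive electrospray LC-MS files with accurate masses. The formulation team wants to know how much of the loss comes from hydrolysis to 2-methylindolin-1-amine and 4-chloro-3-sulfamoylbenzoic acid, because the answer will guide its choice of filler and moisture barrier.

In positive electrospray data, an easily oxidised amine may give most of its signal 2.01565 Da below its calculated [M+H]⁺. A mass balance built on the protonated aminoindoline alone can therefore overlook hydrolysis and lead to the wrong formulation.

1. Enter m/z 147.0917, [M+H−2H]⁺, as the lead ion for the amine, with 149.1073 as secondary. This matters most, because a peak missed here is missing from every later calculation. Keep [M+H]⁺ for indapamide, whose amino group is acylated.

2. Generate one chromatogram per ion, beginning at ±0.003 Da and adjusting to the instrument's accuracy. Summing them would hide differences in elution.

3. Record a full scan of fresh standard at low collision energy, and select the ion with the best repeatable signal-to-noise ratio in spiked blend extract. The default comes from one compound on one instrument, so your standard takes precedence. Waive the weaker ion near the detection limit, where it disappears first.

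4. Name peaks by retention time, using standards of both the amine and 2-methylindol-1-amine where available. The latter protonates to the very same formula as the lead ion, so mass cannot tell them apart. Read matching, coeluting profiles as probable oxidation after the column, and a resolved peak as a probable separate constituent.

5. Compare response and ion ratio across concentrations, excipients and positions in the queue. A shift in the degree of oxidation could make one filler look falsely better than another.

6. Where the amine is absent, search for later oxidation products, including [M+H−4H]⁺ at 145.0760, because it may not survive storage. That mass fits protonated 3-methylcinnoline, although the route to it is tentative. Also rerun the extracts for the acid at 233.9633, which requires negative mode.

7. Compare calibrated molar amounts of products with the drug lost, treating each half of the molecule separately to avoid counting a cleavage twice. Report any shortfall as unassigned. Never dismiss moisture protection solely because no amine was found.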